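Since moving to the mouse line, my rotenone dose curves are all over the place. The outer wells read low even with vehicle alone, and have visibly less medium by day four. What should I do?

This looks like evaporation. Four days of water loss concentrates salts and drug in the outer wells, and the low vehicle readings show that position is affecting your results. If your controls or top doses sit on an edge, that distorts the whole curve.

For the next plate, assuming a 96-well format, I would make these changes:

- Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile PBS or water.
- Culture in 200 µL per well so that any loss matters less.
- Fill the incubator water pan and keep the plates unstacked, away from the door and fan.
- Mix the cell suspension often while seeding, then leave the plate at room temperature for 20 to 30 minutes so the cells settle evenly.
- Run triplicates, spread vehicle wells across the plate, and vary the dose positions between repeats.

Alongside it, run a vehicle-only plate with the same PBS border. Uniform readings, with a coefficient of variation below about 10 to 15 percent, mean the plate effect is under control. If the outermost cell wells still read low, use a breathable seal, a humidified box with a loose lid, or plates with a fillable moat.

Should that plate look even while the curves remain erratic, check whether the mouse line is outgrowing the assay. Rotenone increases glucose use, so dense cultures can exhaust their medium and die abruptly. Try 500, 1,000, 2,000 and 4,000 cells per well and choose a density that leaves controls below about 80 percent confluence on day four, or shorten the assay to 48 to 72 hours. Keep glucose and pyruvate consistent too, because both alter sensitivity.

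Rotenone is also light-sensitive and poorly soluble, so use a fresh aliquot, make the serial dilutions in DMSO, and match the final DMSO at 0.1 percent or less. I would repeat the affected curves rather than correct them mathematically, since the actual doses in the edge wells are unknown.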